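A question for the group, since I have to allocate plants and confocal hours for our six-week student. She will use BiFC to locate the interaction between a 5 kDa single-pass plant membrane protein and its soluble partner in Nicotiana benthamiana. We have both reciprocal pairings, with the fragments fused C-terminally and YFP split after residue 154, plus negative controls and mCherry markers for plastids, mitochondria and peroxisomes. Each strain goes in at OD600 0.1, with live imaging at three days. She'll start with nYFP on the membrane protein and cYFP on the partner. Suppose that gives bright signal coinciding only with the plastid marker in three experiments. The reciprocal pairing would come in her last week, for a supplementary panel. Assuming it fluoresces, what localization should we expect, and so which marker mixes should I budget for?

Swapping the fragments leaves the interacting proteins unchanged, so plastids are the natural expectation. Chlorophyll bleed-through could mimic the first result, but the negative controls should expose it. Overexpression and irreversible YFP assembly can exaggerate an interaction, but both pairings share those features, so neither predicts a change of location.

The membrane protein, however, has to be made, sorted and inserted before it anchors the complex, and it goes through those steps as a different molecule in each pairing. At 5 kDa it has roughly 45 residues, about 20 of them in the membrane span. There is little room for a separate transit peptide, so targeting probably depends on that span and its flanking charges, with the tag close by.

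The swap replaces about 17 kDa of YFP with about 10 kDa, both larger than the protein itself. It also changes the neighbouring sequence, since nYFP begins with a somewhat acidic stretch, whereas the fragment starting at residue 155 begins with a lysine-rich one. Flanking charge and tail length help sort small membrane proteins among plastid envelopes, mitochondria and peroxisomes. Some of the cYFP fusion could therefore reach another organelle, where a soluble partner with access to the cytosol could follow and be trapped. Three experiments with the first construct establish reproducibility but do not test this possibility.

That is a specific risk, although without the sequence, linker and topology it cannot support a prediction of rerouting. It does affect the budget, because mitochondrial and peroxisomal puncta are hard to distinguish without markers, and a last-week surprise leaves little time for another infiltration.

Plastid signal remains the forecast, with moderate confidence, and with less confidence that it will be exclusive. Plants and confocal hours should cover the reciprocal pairing with each of the plastid, mitochondrial and peroxisomal markers, infiltrated on the same day as separate mixes because all use mCherry.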